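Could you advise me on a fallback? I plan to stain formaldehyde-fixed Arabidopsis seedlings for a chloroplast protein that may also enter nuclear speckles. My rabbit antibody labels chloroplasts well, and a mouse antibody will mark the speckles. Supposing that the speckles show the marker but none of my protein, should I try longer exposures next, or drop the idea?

Do neither yet. You would be judging presence through one antibody's access to its site, and a site that is open in one setting can be covered in another. Vaccine researchers meet this when an abundant HIV surface protein barely stains because a sugar chain shields the patch their antibody recognises.

Partners or crosslinks in your speckles might do likewise, costing you a real localisation. I can't say that they will, but antibodies that work in organelles and nucleoplasm can miss nuclear puncta, for uncertain reasons. Your marker shows only that an antibody can penetrate.

Try your rabbit antibody on speckles that visibly contain its target. Express a GFP fusion without the chloroplast transit peptide, keeping the epitopes, and stain as before with a far-red secondary. Check that diffuse fusion stains. If green speckles stain too, your negative supports "no detectable enrichment". If the fusion stays out of speckles, the antibody remains unvalidated there. If green speckles stay unstained, try another fixation or antibody and repeat this control.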